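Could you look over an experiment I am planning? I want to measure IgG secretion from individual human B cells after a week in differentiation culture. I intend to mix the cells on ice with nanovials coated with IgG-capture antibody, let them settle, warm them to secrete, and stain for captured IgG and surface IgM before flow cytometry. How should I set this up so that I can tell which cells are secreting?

Nanovials holding IgM-positive cells pick up false IgG signal when cultured human B cells are loaded in bulk, even on ice. The likely source is other cells' IgG in the shared liquid. Before your cells meet the nanovials, add soluble anti-IgG to 25 µg/mL in the cell suspension. Load on ice without washing. Then rinse the nanovials twice on a strainer before warming, since leftover blocker could compete for real secretion. Background will fall without disappearing, so call secretors by comparison with the IgM-positive cells in that same sample.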